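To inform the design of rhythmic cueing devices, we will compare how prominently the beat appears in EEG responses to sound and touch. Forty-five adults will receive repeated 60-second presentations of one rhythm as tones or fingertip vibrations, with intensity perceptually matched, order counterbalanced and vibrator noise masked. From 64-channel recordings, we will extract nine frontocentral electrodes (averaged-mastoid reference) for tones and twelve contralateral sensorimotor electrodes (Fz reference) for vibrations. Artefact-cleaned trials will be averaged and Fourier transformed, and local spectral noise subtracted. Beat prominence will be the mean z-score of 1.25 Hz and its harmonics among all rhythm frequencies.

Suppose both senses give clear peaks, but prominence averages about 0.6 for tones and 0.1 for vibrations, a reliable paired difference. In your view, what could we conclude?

You could conclude that, for this rhythm and these stimuli, beat-related frequencies stand out more in the EEG response to sound than in the response to fingertip vibration. Touch clearly drives a response to the rhythm, but gives the beat frequencies less relative emphasis.

The feature most likely to prompt doubt is the use of different electrodes and references for the two senses. These choices affect amplitude, so comparing raw microvolts would be misleading. Your measure, however, standardises each frequency against the other rhythm frequencies within the same condition, which cancels any overall scaling. Each montage also suits its response: auditory activity is large frontocentrally against the mastoids, and somatosensory activity is well captured over the contralateral hemisphere against Fz. A poorly placed montage could leave mostly noise and pull the score towards zero, but you have clear, noise-corrected peaks for both senses. The montages are therefore an unlikely explanation for the gap.

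The rest of the design supports the comparison. Both senses receive the same temporal pattern, each of the 45 participants serves as their own control, and matching, counterbalancing and masking address intensity, order and audible vibration.

Report the difference of about 0.5 z-score units with its paired confidence interval, rather than as a sixfold ratio. For device design, it favours sound where a prominent neural response at the beat is the aim, and makes tones the leading candidate for trials of movement cueing.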